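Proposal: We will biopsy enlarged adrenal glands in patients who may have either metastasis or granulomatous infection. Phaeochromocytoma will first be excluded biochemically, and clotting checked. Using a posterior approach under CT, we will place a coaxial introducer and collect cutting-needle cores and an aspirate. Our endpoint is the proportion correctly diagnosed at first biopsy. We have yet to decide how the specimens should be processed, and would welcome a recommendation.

Review: This design yields two samplings of one lesion, and you will probably trust one much more for cancer. That trust can turn into a decision never to examine the other. Yet two imperfect searches cover more than the better one alone, unless the weaker never finds anything new.

Should the aspirate be used entirely for microbiology, a metastasis absent from the cores would have no second chance of detection. Your endpoint could suffer, and a patient's cancer could be staged too low.

My reason for raising this comes from lung biopsy. There the post-core aspirate, made into a cell block, is the less sensitive specimen but recovers about half of the cancers that cores miss. The evidence comes from one centre and has no established explanation, so I wouldn't promise that gain in the adrenal.

Build the check into the proposal. Fix the cores first, then aspirate through the introducer before it comes out. After reserving sterile, unfixed material for mycobacterial and fungal culture and tuberculosis PCR, put the remainder in formalin for a cell block in every case. Call either malignant result positive. Establish final diagnoses through further tissue, microbiology or about two years of follow-up, counting inadequate specimens from cancers as misses, and report the fraction of cancers found by the block alone.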